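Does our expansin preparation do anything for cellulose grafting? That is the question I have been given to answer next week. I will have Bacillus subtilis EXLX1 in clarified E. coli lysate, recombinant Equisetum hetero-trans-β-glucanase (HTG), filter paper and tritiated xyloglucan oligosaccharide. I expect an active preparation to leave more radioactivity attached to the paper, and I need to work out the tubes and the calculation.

A quick run in the standard HTG buffer could have me reporting that perfectly good expansin is dead. That buffer is at the enzyme's optimum, pH 5.5, where expansin gives little or no extra grafting. The boost is middling at pH 6–6.8 and biggest at 4.5. Why it dips is unknown, but the pattern holds for the materials I have, so I can go straight to 4.5.

I could also get a false yes by comparing lysate with buffer, since anything the host material or glycerol did would look like expansin's work. I therefore need matched empty-vector lysate. I also want bovine serum albumin (BSA) in every tube, so that simply adding protein cannot explain a difference.

My first bench task is to make a scaled-up mock mixture and adjust the succinate until the whole thing reads 4.5. The phosphate in my samples will shift the pH, so the reading of the stock is not enough.

I will lay out triplicates, including blanks with inactive HTG, and add a set with expansin but no HTG, which should sit at background. Each 20 mg piece of alkali-treated, washed paper gets 20 µl of phosphate-buffered saline carrying either 400–800 ng of expansin or the matching control. Next comes 10 µl holding the HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. I will leave the tubes sealed at 22°C for 24 hours, using an amount of HTG that stays in its linear range, and stop them with 30% formic acid.

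Washing takes 12 hours in 6 M NaOH at 20°C, another hour at 100°C, and a night under running water. I must set out resistant vessels and face protection for the hot step.

After scintillation counting, I will take off the blanks and divide the expansin counts by the empty-vector counts. I will report the preparation as stimulating HTG when that ratio at pH 4.5 stays above 1 on repetition.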